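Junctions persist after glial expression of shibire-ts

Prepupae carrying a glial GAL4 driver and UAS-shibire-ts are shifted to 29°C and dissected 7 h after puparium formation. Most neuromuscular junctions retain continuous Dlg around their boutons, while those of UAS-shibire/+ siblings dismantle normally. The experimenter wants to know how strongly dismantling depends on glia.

Measure the driver alone before interpreting this result. Without any shibire, repo-GAL4 can leave half or more of junctions arrested, which UAS-only siblings cannot reveal. Run driver × background strain, UAS-shibire × background strain and driver × UAS-shibire together, ahead of any other tissues. Report the experimental proportion arrested minus the higher control proportion. Evidence on baselines is limited and stocks may differ, so use your own value. If it is high, backcross or change drivers. If it is near zero, the original comparison stands.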